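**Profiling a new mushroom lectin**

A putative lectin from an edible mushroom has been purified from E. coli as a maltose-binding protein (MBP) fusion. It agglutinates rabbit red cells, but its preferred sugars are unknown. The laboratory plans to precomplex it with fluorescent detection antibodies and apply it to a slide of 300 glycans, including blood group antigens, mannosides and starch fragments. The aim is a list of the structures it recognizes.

The customary tag blocker, 10 mM maltose, can leave MBP on maltotriose and longer maltodextrin spots, mimicking lectin specificity. Although that concentration is about 10,000 times its Kd, the printed ligands bind more tightly, and clustering probably adds avidity.

Use maltotriose, which binds about sixfold more tightly than maltose. Preincubate the fusion for 15 minutes in binding buffer containing **10 mM maltotriose**, apply it in that buffer, and include **1 mM in every wash**. Evidence is limited, especially for the washes, so verify that identically treated MBP alone gives blank spots. Maltotriose may also mask genuine α-glucan recognition.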